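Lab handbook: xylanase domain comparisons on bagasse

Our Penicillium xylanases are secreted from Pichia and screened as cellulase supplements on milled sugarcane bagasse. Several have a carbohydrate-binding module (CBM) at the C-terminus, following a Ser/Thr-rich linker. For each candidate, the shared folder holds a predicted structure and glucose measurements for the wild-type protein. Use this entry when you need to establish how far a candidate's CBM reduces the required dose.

A glycosylated linker left after CBM deletion can hamper biomass digestion, inflating the module's apparent worth.

1. Prepare truncations with and without the linker, so that its effect becomes visible.
2. Keep a few residues beyond the last catalytic helix, because close cuts can destabilize the domain.
3. Titrate both and the wild type to find molar doses giving equal glucose, since dose is what we want to save.
4. Report bare-domain dose divided by wild-type dose, which captures the net benefit of CBM plus linker.
5. Check linker-retaining dose divided by bare-domain dose, because results elsewhere vary. Values clearly above one indicate a penalty.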